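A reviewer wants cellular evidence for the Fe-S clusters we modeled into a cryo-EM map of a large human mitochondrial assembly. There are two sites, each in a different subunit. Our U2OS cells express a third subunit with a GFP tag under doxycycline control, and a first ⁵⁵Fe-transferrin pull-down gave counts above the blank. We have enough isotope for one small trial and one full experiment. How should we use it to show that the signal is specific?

Spend the full experiment on knocking down both cluster-holding subunits together. The customary ISCU2 knockdown could hand your reviewer an increase, because it provokes an iron-starvation response that fills mitochondria with label, some of which may copurify. Removing the ligating subunits can erase the signal while cellular iron stays steady.

Compare double knockdown with non-targeting siRNA, and use mitochondria-targeted GFP for background. Transfect on day zero and again on day three, when the isotope goes in. Add doxycycline on day four and purify on day six.

Show the reviewer three things. Lysate radioactivity per milligram must be alike in all samples. Bead radioactivity per milligram of input should approach the GFP level after knockdown. Blots should show how much bait and how many partners remain.

To test the modeled cysteines, assay function and assembly with RNAi-resistant variants, confirming that mutants are expressed and the wild type rescues.

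The artifact has not appeared consistently across labs, so use your small trial to see whether ISCU2 depletion raises lysate and GFP-bead counts.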